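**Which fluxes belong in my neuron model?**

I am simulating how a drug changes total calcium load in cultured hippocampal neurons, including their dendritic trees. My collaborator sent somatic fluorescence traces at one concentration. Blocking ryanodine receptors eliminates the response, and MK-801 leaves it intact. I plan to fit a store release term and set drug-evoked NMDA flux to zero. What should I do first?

Get a direct influx measurement before fixing that flux at zero. Ask for ⁴⁵Ca uptake at several drug concentrations, with and without MK-801, subtracting matched vehicle and blocker-only controls. Somata can behave exactly as yours do despite substantial NMDA receptor entry, so your model could omit a major calcium load.

That entry is probably dendritic, but test this by requesting separate neurite and whole-field traces. If MK-801 blocks evoked uptake, retain the NMDA term. Do not combine counts and fluorescence into source percentages, since they measure different things.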